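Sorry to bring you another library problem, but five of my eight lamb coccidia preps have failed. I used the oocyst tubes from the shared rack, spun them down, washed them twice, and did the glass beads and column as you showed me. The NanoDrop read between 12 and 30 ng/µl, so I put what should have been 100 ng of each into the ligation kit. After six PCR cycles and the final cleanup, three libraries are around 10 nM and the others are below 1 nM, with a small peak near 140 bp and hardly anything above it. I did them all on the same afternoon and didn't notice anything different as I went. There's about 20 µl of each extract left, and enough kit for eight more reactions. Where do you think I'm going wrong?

Most likely you had far less than 100 ng going in. NanoDrop also counts RNA and contaminants, including leftover dichromate, and the 140 bp peak is adapter dimer, typical of low input.

Qubit 2 µl of all eight extracts with the high-sensitivity dsDNA assay. If the failures are low, repeat with the kit's adapter dilution and cycles for that amount, usually 10 to 12 cycles around 1 ng. If there's plenty, suspect inhibitors and do a 1.8× bead cleanup. Either way, try one alongside a good extract first, leaving six reactions.

If DNA is undetectable, re-extract from counted, sporulated oocysts, as the shared tubes may vary a lot. Wash until colourless and check breakage under the microscope. And no need to apologise, this catches lots of people.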